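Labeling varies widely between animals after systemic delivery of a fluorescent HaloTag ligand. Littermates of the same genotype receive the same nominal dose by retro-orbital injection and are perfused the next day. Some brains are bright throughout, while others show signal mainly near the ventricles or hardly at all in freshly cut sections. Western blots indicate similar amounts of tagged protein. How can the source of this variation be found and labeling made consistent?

The likeliest cause is variable delivery, because retro-orbital injections can partly miss the sinus without obvious leakage. Periventricular signal suggests that exposure was too low to label much beyond where the barrier is leaky.

I would check these in order:

1. The injection may be incomplete. Use anesthesia, one practiced operator and a weight-based dose in about 100 µl for an adult mouse. Inject slowly and pause before withdrawing.
2. The ligand may be precipitating or degrading. Dissolve single-use dry aliquots in anhydrous DMSO, add Pluronic F-127, and dilute with saline just before injection. Reject cloudy solutions.
3. Brain entry may be marginal. Try a higher dose, with 100 nmol per mouse a common starting point, or a more permeant ligand such as JF669 or JF552.

To distinguish these, compare plasma fluorescence five minutes after injection. Low values in dim animals implicate injection or formulation, while similar values implicate brain entry. Co-injected fluorescent dextran in another color reports on the injection alone.

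Meanwhile, stain spare sections with a contrasting HaloTag ligand, including an uninjected control since fixation can reduce tag activity. Strong labeling in dim areas confirms unoccupied tag.

If variation persists, switch to a tail vein catheter, or label after light fixation if you only need total protein.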